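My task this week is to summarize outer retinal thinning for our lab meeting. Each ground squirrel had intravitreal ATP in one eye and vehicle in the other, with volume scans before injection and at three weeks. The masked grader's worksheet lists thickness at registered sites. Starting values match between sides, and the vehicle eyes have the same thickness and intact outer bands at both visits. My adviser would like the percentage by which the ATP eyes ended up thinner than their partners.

That percentage reflects the true loss only if the partner eye stays healthy. Sodium nitroprusside at damaging doses can break that assumption in ground squirrels by injuring both retinas after a one-sided injection. These animals received ATP, however, which is not known to do so. The evidence on ATP is modest, so the useful check is against baseline, and the worksheet already supplies it: our vehicle eyes have neither thinned nor lost their outer bands.

With equal starting values, apparent thinning is 1 − (1 − t)/(1 − c), where t and c are the fractional losses in the treated and partner eyes. Since c is effectively zero, this reduces to t. The requested comparison is sound, and I need no additional animals.

I will average the registered sites within each eye and calculate 100 × (1 − ATP eye thickness/vehicle eye thickness) for each squirrel at three weeks. The slide will show one point per animal, with the mean and its confidence interval.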